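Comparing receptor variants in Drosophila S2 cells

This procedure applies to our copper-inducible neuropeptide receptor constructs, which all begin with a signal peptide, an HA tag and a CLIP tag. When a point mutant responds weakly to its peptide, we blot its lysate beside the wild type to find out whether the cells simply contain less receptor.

1. Detect with anti-SNAP/CLIP, because anti-HA can leave the main, N-glycosylated form unseen despite denaturation, making a poorly processed mutant look overabundant.
2. Run untransfected cells to exclude unrelated bands.
3. Induce parallel cultures in tunicamycin, titrated for S2 cells. Blocking N-glycosylation identifies the mature band, which is replaced by a faster, immature one.
4. Report background-corrected (mature + immature) / loading signal, so that both pools count.
5. Compare antibodies on identical lysates before substituting anti-HA, since the warning derives from a single construct in human cells.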